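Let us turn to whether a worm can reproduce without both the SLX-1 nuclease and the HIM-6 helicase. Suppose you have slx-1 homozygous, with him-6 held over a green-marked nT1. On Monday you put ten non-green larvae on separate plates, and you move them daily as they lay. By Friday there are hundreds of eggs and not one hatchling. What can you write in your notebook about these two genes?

Those eggs came from mothers whose own mothers carried nT1, and that ancestry can matter after the balancer is gone. Derive the same genotype from slx-1/hT2; him-6 and you should expect about 15–20% to hatch. We don't know why, and genetic background isn't fully excluded. Extra plates would only repeat the same ancestry. So build the hT2 stock, score first-generation non-green mothers, and check the answer by balancer-free propagation and a second allele. Until then, write "no hatching from this nT1 stock," and note that the balancer may contribute.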